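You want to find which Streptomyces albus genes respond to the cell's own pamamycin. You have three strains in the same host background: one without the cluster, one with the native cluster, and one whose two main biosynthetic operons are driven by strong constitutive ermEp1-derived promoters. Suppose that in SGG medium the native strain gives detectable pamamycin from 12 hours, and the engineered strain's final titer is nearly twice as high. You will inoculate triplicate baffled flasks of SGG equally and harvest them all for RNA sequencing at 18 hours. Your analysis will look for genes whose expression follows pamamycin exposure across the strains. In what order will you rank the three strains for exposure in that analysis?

The tempting order is no cluster, native, engineered, following final titer. But the RNA will reflect what the cells experienced at 18 hours and shortly before, whereas final titer adds up production over the whole run, much of it probably after my harvest.

I know the native strain has been making pamamycin for about six hours by then. I have no corresponding time for the engineered strain. Constitutive promoters could give it a head start, yet transcripts must become working enzymes, and those need acyl-CoA precursors whose supply changes with growth phase. Replacing the promoters could also unbalance the two operons or slow early growth. A strain that starts later and produces for longer could finish twice as high while still trailing at 18 hours. Nothing I've been given separates these histories.

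Once made, pamamycin is hydrophobic, so it can stay in membranes, be exported, or settle back onto the mycelium. Driving the biosynthetic operons doesn't necessarily raise export in step. Even a supernatant reading at the right hour could therefore misorder the producers, because the discarded pellet holds the fraction closest to the cells. Extracting mycelium and normalizing to biomass is an imperfect but more relevant measure, and needs only a portion of each harvest.

Equal inocula, shared medium and triplicate baffled flasks reasonably cover handling and aeration, and the strain without the cluster is a secure zero. None of that rescues a reversed ranking, though. A gene that truly tracks pamamycin would appear to peak in the middle strain, and my trend test could discard it.

I'll rank the cluster-free strain lowest and order the two producers by cell-associated pamamycin per unit biomass, measured by LC-MS from the same flasks at the 18-hour harvest, with indistinguishable values tied. I'm sure of the zero, but can't confidently say which producer leads at that hour, so ranking by final titer risks reversing them.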